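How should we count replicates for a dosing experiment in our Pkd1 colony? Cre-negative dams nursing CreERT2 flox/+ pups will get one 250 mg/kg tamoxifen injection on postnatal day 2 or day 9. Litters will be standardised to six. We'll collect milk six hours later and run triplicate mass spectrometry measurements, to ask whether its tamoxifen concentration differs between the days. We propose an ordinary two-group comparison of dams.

Giving one dose at two developmental stages often raises the question of whether it achieves the same thing at both. Your pups may well differ sharply, since measured kidney Pkd1 deletion runs near 30% for day 2 and nearer 1% for day 9. If your endpoint depended on gene loss, you would need to size the assay for that low value and confirm each age at the recombined junction, as retained circles can bias copy ratios.

But you are sampling the drug before it reaches a pup. However many kidney alleles later recombine, the concentration in that tube stays the same. Go ahead with your comparison: average the triplicates, count each dam once, and choose group sizes from the expected variation between dams.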